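Can a test fail when its target is present and its reagents are sound? Diatoms secrete a sugar polymer that can be detected by enzyme digestion. Concentrated, desalted culture medium may give no signal until it is purified further, possibly because other polymers are concentrated too and block the enzymes.

Peptides from immune cells are usually desalted before mass spectrometry, yet this can lower the number identified. Some peptides are lost, and detergents and polymers that come through probably dampen the signals of the rest.

In each case, routine preparation seems to retain substances that mask the target.

**Exercise**

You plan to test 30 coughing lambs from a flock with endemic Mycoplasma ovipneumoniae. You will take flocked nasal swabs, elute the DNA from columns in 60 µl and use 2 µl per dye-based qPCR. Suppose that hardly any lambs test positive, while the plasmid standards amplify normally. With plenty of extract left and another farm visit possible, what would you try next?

**Solution**

The standards show only that the reaction works in clean liquid. The swab extract is the counterpart of the culture medium, the column of the desalting step, and the polymerase of the blocked enzymes. Infected lambs may therefore be reading negative, and concentrating their extracts could deepen the error.

Both earlier cases call for different purification, but PCR amplifies so strongly that you can afford to dilute. Relieving more than 3.3 cycles of delay repays a tenfold loss of target, and in sheep nasal extracts this can yield several times more positives.

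Rerun every extract neat and at 1:10, accepting the correct melt peak in either well. Dilution-only positives would point to inhibition. Since even diluted nasal extracts can miss most carriers, resample the remaining negatives from the nasopharynx, where swabs collect more target with less background DNA and less inhibition.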